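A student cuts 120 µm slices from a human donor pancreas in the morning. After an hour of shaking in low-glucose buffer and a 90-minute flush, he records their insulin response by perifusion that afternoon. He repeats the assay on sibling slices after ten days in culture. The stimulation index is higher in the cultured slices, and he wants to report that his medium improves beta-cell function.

Question 1. Does the comparison support his claim?

It does not. Slices tested within hours of cutting have a temporarily dampened glucose response, which apparently persists through shaking and flushing. His first run probably underestimated the donor, so recovery alone could explain the rise, even if function declined later in culture.

Question 2. How should he obtain the next donor's baseline?

He should allow roughly 24 hours of recovery with good oxygenation. Coated gas-permeable dishes at 30 °C are suitable, with medium containing protease inhibitors replaced every 8–12 hours. He should then shake, flush and perifuse as before. Dividing each fraction's insulin by mean basal insulin gives a curve whose area he can compare with that donor's day-ten area.

Question 3. Can he adjust the existing baseline instead?

He cannot, because no correction factor exists and donors vary too much to borrow another's value. The evidence for recovery is itself narrow. He should label his run as same-day and, next time, divide consecutive slices between immediate and next-day testing to check the effect.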